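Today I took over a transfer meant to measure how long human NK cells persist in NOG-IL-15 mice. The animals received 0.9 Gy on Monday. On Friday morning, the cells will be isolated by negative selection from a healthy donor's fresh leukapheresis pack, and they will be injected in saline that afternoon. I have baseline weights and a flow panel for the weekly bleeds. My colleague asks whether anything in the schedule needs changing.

The thing to consider is what condition the cells will be in when they reach the mice. NK cells grown for a couple of weeks on feeders with IL-15 and IL-21 become highly activated, and in irradiated IL-15 transgenic hosts they can cause an IFN-γ rise and sharp weight loss within two days. For cells like that, I would finish the culture with two to four days in medium lacking cytokines.

Ours go from the donor's pack to the syringe on the same day. They never meet feeders or added cytokines, so there is no culture-driven activation to wear off. Holding them in plain medium would only cost cells and delay their access to the host's IL-15.

I will tell my colleague that Friday stands. I will check viability, purity and residual T cells, wash the preparation, and inject it intravenously as planned. We will weigh the animals daily under our usual humane endpoints and count human CD45⁺CD56⁺ cells in the weekly blood samples.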